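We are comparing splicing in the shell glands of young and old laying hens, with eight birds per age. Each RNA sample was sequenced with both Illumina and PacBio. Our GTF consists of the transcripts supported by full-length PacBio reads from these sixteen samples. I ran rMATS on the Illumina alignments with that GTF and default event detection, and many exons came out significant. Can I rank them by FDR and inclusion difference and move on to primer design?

Yes, you can. Extra checking is needed when an annotation lists isoforms that the samples do not express, as a multi-tissue reference does. rMATS builds events from those entries, which can enlarge the significant list with both real events and absent structures. A strict P cutoff does not remove all the false ones, so each path then needs its own verification.

Your GTF, however, consists of transcripts observed at full length in the very RNA you are comparing, across both ages. The paths already have that evidence, and there are no imported isoforms to prune. A second run with a restricted annotation would serve no purpose.

Proceed in the ordinary way. Check that replicates agree, remove events with too few junction reads for a stable estimate, and apply your planned thresholds, such as an FDR below 0.05 and an absolute inclusion difference of at least 0.1. Rank what remains by effect size, and view the leading events in sashimi plots. Then place primers in the flanking exons and confirm the age differences by RT-PCR.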